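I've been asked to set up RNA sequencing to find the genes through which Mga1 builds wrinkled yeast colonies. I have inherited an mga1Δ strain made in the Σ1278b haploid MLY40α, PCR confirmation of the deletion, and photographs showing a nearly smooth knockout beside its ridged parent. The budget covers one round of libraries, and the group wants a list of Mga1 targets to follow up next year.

Before ordering libraries, I need to know what this pair compares. MLY40α carries a RIM15 nonsense allele, 1216G>T. It hardly changes the parent's appearance, but it turns the weak effect of mga1Δ into a large loss of structure. Although both strains share the allele, an interaction doesn't subtract out. My list would describe losing Mga1 in cells already defective for Rim15.

So the strains come first. I'll sequence RIM15 in our stocks and remake the deletion in MLY41a, the partner strain, once I've confirmed that its copy is intact. The control will be MLY41a itself, because MATα colonies in this lineage are somewhat less complex whatever their RIM15 allele.

I'll grow both pairs together on yeast extract and peptone agar with 0.5% glucose and score coded plates on day six. I'll also restore RIM15 in the old knockout, which should bring back much of its structure.

If the new knockout looks nearly normal, the group should reconsider the project's premise before spending the money. Meanwhile, I'm relabeling the inherited tube as mga1Δ rim15.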